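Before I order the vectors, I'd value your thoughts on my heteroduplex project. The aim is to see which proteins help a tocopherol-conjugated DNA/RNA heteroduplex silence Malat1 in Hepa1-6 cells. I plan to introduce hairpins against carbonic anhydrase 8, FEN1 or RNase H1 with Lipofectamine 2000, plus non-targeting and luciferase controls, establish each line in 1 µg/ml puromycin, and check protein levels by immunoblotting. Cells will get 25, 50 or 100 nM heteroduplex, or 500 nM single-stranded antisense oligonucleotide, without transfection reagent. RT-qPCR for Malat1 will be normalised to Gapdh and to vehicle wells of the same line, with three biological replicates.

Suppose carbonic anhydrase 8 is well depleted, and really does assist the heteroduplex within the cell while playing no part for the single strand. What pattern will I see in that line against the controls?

The heteroduplex enters with help from its tocopherol, loses its RNA partner inside the cell, and frees the antisense strand to direct RNase H1 against Malat1 in the nucleus. The single strand ends at the same cleavage step without needing that earlier processing. So removing a helper specific to the heteroduplex should weaken one drug and spare the other. Normalising to each line's own vehicle wells takes care of differences in starting Malat1.

I do wonder whether a separately selected line might simply take up less oligonucleotide. What would that require? Assuming you keep pools, you are averaging over many integration events, and both control lines go through the same transfection and puromycin selection, so there is little reason for selection to single out this one. A general uptake defect should also weaken the single strand. To imitate your pattern, it would have to be a chance defect confined to the tocopherol route, and to hide the effect, uptake would have to rise by just enough to compensate. Neither is likely enough to change the prediction, though locating the protein's action inside the cell would eventually call for an uptake measurement.

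So I expect more Malat1 to remain after heteroduplex treatment in the carbonic anhydrase 8 line than in either the non-targeting or the luciferase line, which should agree with each other. Silencing should still increase from 25 to 100 nM, but with the curve shifted towards higher doses. The gap will be clearest where the controls are partly silenced, and may narrow if the top dose approaches maximal knockdown. Its size depends on how much the protein helps, and I wouldn't expect activity to vanish. The 500 nM single strand should silence about equally in all three lines. I'd go ahead and order the vectors.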